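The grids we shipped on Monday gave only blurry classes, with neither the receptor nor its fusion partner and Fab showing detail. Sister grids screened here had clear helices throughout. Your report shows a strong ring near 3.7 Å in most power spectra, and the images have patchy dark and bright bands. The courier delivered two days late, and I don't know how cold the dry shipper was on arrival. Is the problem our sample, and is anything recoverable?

Your sample is very probably fine, and the grids most likely warmed in transit. The 3.7 Å ring indicates crystalline ice, and the dark and bright bands fit diffraction contrast from those crystals. Vitreous ice crystallizes above roughly -135 °C, so grids can be ruined while the shipper still feels very cold. That explains why everything blurred together while the sister grids showed helices.

Warming during packing, clipping or our loading is the next possibility, followed by poor vitrification of those particular grids. Ask us for the receipt record and whether other grids in the same cassette had good ice. If they did, screening a grid from your shipment that was never loaded is the quickest check. Crystalline ice there too points to shipping or an earlier step, while good ice points to our handling.

Recooling will not reverse the damage, and processing is unlikely to rescue the affected images. It is still worth sorting the micrographs by intensity near 3.7 Å and running 2D classification on the cleanest, with those showing strong rings excluded. If helices appear, keep that subset and look for similar squares. If not, stop there, and limit any remaining shipped grids to a quick screen.

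Your best route is to send the sister grids, provided they have stayed under liquid nitrogen. Otherwise, freeze again under the same conditions, screen one or two, and keep half the batch at home.

Before reusing the shipper, charge it according to the manufacturer's instructions, usually over about 24 hours, pour off the free liquid and weigh it daily for a few days. Compare the loss with its specification, since a healthy one should normally survive a two-day delay. Travelling on its side can cut the hold time drastically, so use an upright protective case and include a temperature logger. Record the dispatch weight and ask us to weigh it on arrival, before anyone tops it up.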